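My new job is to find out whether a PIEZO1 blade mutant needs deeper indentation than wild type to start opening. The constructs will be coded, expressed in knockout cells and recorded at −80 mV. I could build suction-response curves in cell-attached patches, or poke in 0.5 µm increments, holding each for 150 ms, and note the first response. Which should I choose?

My expectations could sway a borderline call, but the coding prevents that.

A held indentation does give me pause, because force leaks away in soft material and can take the response with it. Such deactivation probably explains why PIEZO1 inactivation mutants can look normal when poked. Labs' results are mixed, so a claim about inactivation would need checking by pressure clamp.

That error arises in interpreting the decay, though, and my endpoint is the depth at which current first appears. Poking is suited to thresholds, while suction would answer for a different stimulus.

I will poke, keeping probe speed and angle constant, measuring depth from first contact, and comparing the shallowest steps that exceed a preset noise criterion.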